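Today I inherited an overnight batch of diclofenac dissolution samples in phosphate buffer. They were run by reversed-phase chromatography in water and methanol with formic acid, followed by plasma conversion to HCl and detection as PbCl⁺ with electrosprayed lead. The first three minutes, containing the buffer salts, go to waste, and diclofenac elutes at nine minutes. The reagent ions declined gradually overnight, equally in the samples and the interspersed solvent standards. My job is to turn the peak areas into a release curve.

Phosphate and falling lead reagent ions make me pause before applying our routine ratio correction. When phosphorus enters the plasma alongside the analyte, it forms phosphoric acid, which converts reagent ions to PbH₂PO₄⁺. That ion probably still reacts with HCl, in keeping with the preference for chloride indicated by lead's aqueous formation constants. The reagent decline then exaggerates the analyte loss around threefold, and a ratio gives high results.

For that to happen, the phosphorus has to reach the plasma. Ours goes to waste six minutes before the drug appears. The solvent standards also show the same decline, so I am looking at instrument drift and can use the routine correction.

1. I will integrate the PbCl⁺ peak in every sample and standard, and the matching window in the blanks.

2. For each injection, I will sum PbOH⁺, PbNO₂⁺, PbNO₃⁺ and their hydrates over a fixed window just before the peak.

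3. I will divide each peak area by that sum and subtract the blank ratio. A general loss of spray output or transmission should affect both signals alike and cancel.

4. I will fit the ratios of the opening standards against diclofenac concentration, then treat the later standards as unknowns. If they fall within our normal acceptance limits, the correction has tracked the drift. Any stretch that fails will be recalibrated and rerun.

5. I will read the samples from that line and apply their dilution factors.

6. I will convert concentration to amount released using the vessel volume, allow for drug removed in earlier aliquots, and plot the percentage of the labeled dose against time.

This batch needs no phosphate series and no allowance for converted reagent ions. I would revisit that decision if someone bypassed the column and injected the buffered samples directly.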